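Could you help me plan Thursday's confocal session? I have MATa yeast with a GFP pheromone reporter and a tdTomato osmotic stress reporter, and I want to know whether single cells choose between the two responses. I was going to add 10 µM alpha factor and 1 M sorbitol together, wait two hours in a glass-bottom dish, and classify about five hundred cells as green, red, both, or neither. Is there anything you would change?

A quick tally could mistake dead cells for cells that chose the stress response, because they stop making GFP and can shine red. Your mixture may kill about a third within two hours. Replace the sorbitol with 0.75 M KCl, and expect losses closer to one in twenty. Strains may vary, so before Thursday, test both stimuli separately and together, plus an untreated sample. Stain with 0.01% methylene blue and count the blue fraction among several hundred cells. When imaging, identify dead cells without using either reporter, report their share, and classify only survivors.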